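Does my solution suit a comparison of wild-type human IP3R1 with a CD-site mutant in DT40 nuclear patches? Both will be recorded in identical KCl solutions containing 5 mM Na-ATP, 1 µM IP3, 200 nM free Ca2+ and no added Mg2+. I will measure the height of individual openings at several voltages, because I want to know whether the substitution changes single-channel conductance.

Yes, it does. High Na-ATP becomes a problem when you ask whether a mutant is less inhibited by high Ca2+, since 5 mM can hide a difference in open probability that shows at 100 µM. You are measuring the current through a channel that is already open. That requires only clear openings in matched solutions, which your recipe provides.

Keep the 5 mM ATP. Measure fully resolved openings, plot unitary current against voltage for each genotype, and compare the slopes.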